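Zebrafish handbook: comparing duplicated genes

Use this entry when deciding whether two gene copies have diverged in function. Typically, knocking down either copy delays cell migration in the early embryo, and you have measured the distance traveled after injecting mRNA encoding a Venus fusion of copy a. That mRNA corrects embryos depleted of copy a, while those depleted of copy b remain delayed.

1. Repeat with resistant mRNA encoding untagged copy a, plus a separate tracer. Venus may block substitution even when self-rescue is complete, although evidence for this is sparse and comes from cultured cells.
2. In both knockdowns, also run no rescue, untagged b and the fusion, beside control embryos. These define failure and recovery.
3. Immunoblot embryo lysates, because unequal doses can mimic tag interference.
4. Infer divergence only if untagged a expresses adequately and self-rescues, yet fails where b works. If it corrects b depletion, it can substitute at that dose.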